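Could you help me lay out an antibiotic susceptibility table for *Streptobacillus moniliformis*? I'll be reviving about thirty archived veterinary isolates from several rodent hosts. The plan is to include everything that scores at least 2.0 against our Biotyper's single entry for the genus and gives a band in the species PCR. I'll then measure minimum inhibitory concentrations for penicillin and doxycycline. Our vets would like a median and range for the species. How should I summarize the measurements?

Settle which isolates belong in the table first. A sister species can pass both your entry tests, so your range could end up describing two organisms.

Label everything "*Streptobacillus* sp." and sequence about 1,480 bases of 16S. True members match the type strain at 99.8–100%, whereas sister lineages sit around 98–98.6%. Next, concatenate *groEL*, *recA* and *gyrB* and build a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates. Admit only those inside the *S. moniliformis* cluster. Resolve borderline cases by average nucleotide identity against the type genome, calculated both ways, with 95–96% as the boundary.

The false score is known for one lineage on library DB 5627. Its frequency is unsettled and labs' results vary, so test your setup by including a confirmed control with your first few high scorers. An isolate that branches away while the control matches reveals a wrong call.

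You can measure susceptibility in the meantime. Calculate each drug's median and range from confirmed members only, state how many there are, and list the remaining isolates separately.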